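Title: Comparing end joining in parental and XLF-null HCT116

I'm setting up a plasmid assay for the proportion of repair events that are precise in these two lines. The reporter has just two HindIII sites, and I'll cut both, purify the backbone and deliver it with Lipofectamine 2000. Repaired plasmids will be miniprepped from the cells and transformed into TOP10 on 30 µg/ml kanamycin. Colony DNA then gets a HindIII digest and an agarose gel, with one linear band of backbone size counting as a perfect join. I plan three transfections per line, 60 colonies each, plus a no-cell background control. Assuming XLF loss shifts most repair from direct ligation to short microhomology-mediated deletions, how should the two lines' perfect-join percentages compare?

A gel cannot resolve a deletion of a few bases, so an imprecise join might seem able to pass as perfect. Here, though, the enzyme does the discriminating. Direct ligation of the two ends restores a single AAGCTT site, and HindIII converts that plasmid into one linear band. A deletion at the junction almost always destroys the site, leaving supercoiled and nicked circles that migrate differently from linear DNA. To be miscounted, a deletion would have to recreate the full six-base sequence, which is far too rare to hide a shift affecting most repair. Any original plasmid carried through purification retains both sites and releases the intervening fragment, so it can also be recognised.

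With 180 colonies per line, sampling error on each percentage is at most roughly seven points at 95% confidence, although the three transfections are your true replicates. That is ample for the change you describe.

Under your assumption, the XLF-null line should show a markedly lower perfect-join percentage than the parental line, with most of its plasmids resisting HindIII.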